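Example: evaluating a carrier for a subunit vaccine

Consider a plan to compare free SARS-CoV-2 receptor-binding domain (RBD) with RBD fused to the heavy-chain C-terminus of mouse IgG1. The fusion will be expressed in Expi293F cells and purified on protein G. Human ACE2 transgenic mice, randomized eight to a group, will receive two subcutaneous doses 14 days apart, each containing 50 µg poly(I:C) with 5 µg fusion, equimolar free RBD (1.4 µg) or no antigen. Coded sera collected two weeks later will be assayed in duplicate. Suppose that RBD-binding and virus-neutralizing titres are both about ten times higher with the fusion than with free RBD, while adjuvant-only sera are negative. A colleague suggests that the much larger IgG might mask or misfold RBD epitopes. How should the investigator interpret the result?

The fused RBD folds and forms its disulfides in a mammalian secretory pathway, as an independent domain. Its harshest experience is probably the brief acid elution from protein G, which it should tolerate with prompt neutralization. After injection, it drains to lymph nodes, where B cells encounter its exposed surfaces. The IgG could obscure a patch near the junction, but extensive masking or misfolding would reduce neutralization relative to binding. Both rose tenfold, so the important epitopes evidently arrived intact and accessible.

Unequal dosing is another possibility, because each fusion carries two RBDs. However, these make up roughly 55 kDa of a 205 kDa molecule, so 5 µg supplies about 1.4 µg of RBD, matching the free antigen. The negative adjuvant-only sera also exclude poly(I:C) alone as the source of activity.

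The investigator should conclude that fusion to IgG1 makes RBD about ten times more effective at eliciting binding and neutralizing antibodies under this regimen, with no sign of consequential epitope damage. Longer persistence, bivalent display and Fc receptor interactions could all contribute as genuine carrier effects. The experiment does not distinguish among them, or establish durability or protection.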